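A materials scientist would naturally assume that iodixanol, added to make a cell-laden gel optically uniform, changes only the optics. Yet collagen mixed with it stays liquid on warming, because the additive inhibits fibril formation at concentrations well below those that imaging needs.

An analyst likewise trusts the salt in a boronate column's loading buffer. The column should capture only sugar-bearing protein, but ample salt can make an acidic protein stick without any sugar, possibly by muffling electrical repulsion. In both cases, a bulk ingredient changes how molecules associate.

Exercise:

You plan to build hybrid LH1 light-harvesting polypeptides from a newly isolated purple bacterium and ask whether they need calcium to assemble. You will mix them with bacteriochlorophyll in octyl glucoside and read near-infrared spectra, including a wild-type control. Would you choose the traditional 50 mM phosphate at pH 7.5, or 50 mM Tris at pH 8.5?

Solution: Buffer ions, like the iodixanol and the loading salt, overwhelm the protein in number, so their minor effects may become major. Equal molarity hides a difference here: the phosphate has an ionic strength near 0.12 M, and the Tris about 0.015 M.

The analogies cannot supply the direction of error. It is a separate, unexplained observation that barely stable engineered LH1 can lose calcium-free assembly at just 0.06 M. Suspect that your hybrids could also appear to need calcium when they don't. Wild type may assemble regardless.

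Choose Tris, which also avoids precipitating calcium, and add no background salt, staying near 0.02 M. Compare samples with and without 5 mM CaCl₂ at 4 °C. Then repeat with 50 mM NaCl added. If your hybrids share the sensitivity, any calcium-free band should shrink or vanish.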